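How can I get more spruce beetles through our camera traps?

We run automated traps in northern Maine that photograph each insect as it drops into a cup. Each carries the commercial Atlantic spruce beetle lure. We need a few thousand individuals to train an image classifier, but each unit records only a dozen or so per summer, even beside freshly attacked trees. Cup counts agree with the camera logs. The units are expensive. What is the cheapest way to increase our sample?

Most people would hang a second lure on each unit or buy more units. Both choices assume that the bait suits the local beetles, and a regional label does not guarantee that. Your cameras are counting correctly, so look at the attractant.

The Atlantic product contains frontalin, seudenol and spruce terpenes. Eastern beetles' own production is better represented by MCOL plus seudenol. Those two with spruce terpenes, and no frontalin, can bring in roughly four to ten times as many beetles. Support for that is limited to New Brunswick, and the best release rates are unsettled, so verify it in Maine.

1. Look up or measure what nearby populations emit, and have candidate blends made to match, even if the most familiar ingredient drops out.
2. Include the Atlantic lure, the matched blend without frontalin, and that same blend with frontalin. The last two tell you whether frontalin itself lowers the catch. Keep the terpenes identical.
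3. Assign one of each at random within about ten blocks in infested mature spruce, leaving 15 m or more between traps. If cameras are scarce, fill out the design with whole blocks of ordinary funnel traps.
4. Total the catch for each trap by species and sex. When a battery failure or spill costs you a count, remove that interval from every trap in the block.
5. Fit count ~ lure + (1 | block) as a Poisson mixed model and check for overdispersion. Run a likelihood ratio test for lure, then Tukey-adjusted comparisons.
6. Calculate trap-seasons needed as individuals wanted divided by catch per trap with the best lure.

Keep the cup contents to verify your image labels. Eastern larch beetles look similar and can form a sizeable share of the catch. Tally predators as well, and expect about three male spruce beetles per female if your training set needs balancing.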